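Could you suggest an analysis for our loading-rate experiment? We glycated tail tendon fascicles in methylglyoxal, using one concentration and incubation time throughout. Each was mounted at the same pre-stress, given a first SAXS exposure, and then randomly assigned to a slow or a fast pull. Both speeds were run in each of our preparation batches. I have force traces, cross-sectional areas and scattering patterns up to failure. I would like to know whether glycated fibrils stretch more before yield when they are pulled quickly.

Most people would start with fibril strain, (D − D₀)/D₀, taking D₀ from each fascicle's first exposure. For your experiment, that is the right choice.

It becomes misleading when the groups start from different periods. Methylglyoxal can shorten D₀ by 1–2 nm, and a native fibril gains only a little over 2 nm before yield. Against untreated controls, glycated fibrils can therefore show much more strain while reaching the same period, and the comparison has to rest on absolute D and stiffness in MPa/nm. Your fascicles all had the same treatment, and speed was randomised after D₀ was recorded. Any shortening is shared by both groups.

I would proceed as follows.

1. Fit the meridional peak in each frame to obtain D. Tabulate D₀ with your other sample details, and convert each series to strain.

2. Divide force by cross-sectional area to get tissue stress. Locate yield on the tissue stress–strain curve with a 0.2% strain offset, applying the same rule at both speeds.

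3. Inspect the peaks at that point. They broaden after yield and, in glycated tissue, may split into loaded and relaxing populations. Fit any split peak with two Gaussians, since a single period would describe neither population.

4. Read off fibril strain at yield for each fascicle. This is your main outcome.

5. If you also want fibril modulus, divide tissue stress by the fibril area fraction, about 0.74 for rat-tail tendon, provided the matrix carries negligible load. Take the maximum slope of the smoothed fibril stress–strain curve.

6. Compare the speeds in a model that includes preparation batch, because stresses can vary considerably between batches. Report the differences with confidence intervals.

If the fast group shows a higher yield strain, you can read that directly as greater fibril stretch under faster loading.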